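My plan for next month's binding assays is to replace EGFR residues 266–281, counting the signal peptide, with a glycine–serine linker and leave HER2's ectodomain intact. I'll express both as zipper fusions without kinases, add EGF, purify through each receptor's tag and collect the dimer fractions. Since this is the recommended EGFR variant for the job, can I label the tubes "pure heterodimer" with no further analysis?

Purifying EGF-bound EGFR/HER2 this way can yield two kinds of dimer, and only the EGFR homodimer needs the arm you are replacing. Your construct is therefore sensible. With the arm intact, homodimers can be roughly half the dimer particles in cryo-EM.

You still need a check. The replacement strongly reduces EGFR self-association in pull-downs and preserves HER2 binding, but self-association does not necessarily reach zero. For cleaning up a purified pool, it is a first thing to try.

Run one aliquot over excess HER2-specific resin and another over blank resin, and blot both flow-throughs for both receptors. EGFR that leaves with HER2 but passes the blank indicates little separate homodimer. If much EGFR remains after complete HER2 removal, size it by gel filtration, allowing for dissociation during capture.

For a pool containing only the two dimers, obtain the EGFR:HER2 molar ratio R by quantitative mass spectrometry. The heterodimer fraction is 2/(R + 1).

Make the variant, and label the tubes with the composition you measure.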